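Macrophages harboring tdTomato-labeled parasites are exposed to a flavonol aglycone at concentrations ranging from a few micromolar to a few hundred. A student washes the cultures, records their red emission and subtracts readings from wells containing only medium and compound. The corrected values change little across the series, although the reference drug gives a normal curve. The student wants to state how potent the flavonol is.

**1. Does the flat curve establish that the compound is inactive?**

It does not. From tens of micromolar upward, flavonol background can replace the light lost as parasites die. Washing may not eliminate it, and blanks without cells cannot represent retained compound. The reference curve says nothing about this interference.

**2. How should the student obtain the IC50?**

The student should repeat the treatment on chamber slides, fix and stain with Diff-Quik, and tally amastigotes in 200–500 macrophages per culture under oil immersion. Multiplying the percentage of infected cells by their mean parasite load gives an index. Nonlinear regression of 100 × (1 − treated index/vehicle index) against dose gives the IC50. A matching toxicity assay shows whether host damage could explain it.

**3. When is fluorescence acceptable?**

It is acceptable at concentrations where treated, uninfected macrophages, once washed, stay within vehicle variation and infected wells show no dose-related increase. Those concentrations must bracket 50% inhibition to yield an IC50. Evidence across cell lines and filters is sparse, so every setup needs this check.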